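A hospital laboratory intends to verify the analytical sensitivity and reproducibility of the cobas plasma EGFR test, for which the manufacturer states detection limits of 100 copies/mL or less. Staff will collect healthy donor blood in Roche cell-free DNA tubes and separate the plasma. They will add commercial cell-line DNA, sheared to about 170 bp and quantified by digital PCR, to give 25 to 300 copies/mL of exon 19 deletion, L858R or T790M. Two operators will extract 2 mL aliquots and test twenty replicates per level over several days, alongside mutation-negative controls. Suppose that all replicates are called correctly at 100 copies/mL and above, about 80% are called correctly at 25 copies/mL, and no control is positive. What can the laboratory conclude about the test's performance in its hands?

The laboratory can conclude that it has verified the manufacturer's claimed detection limit of 100 copies/mL or less for the three mutations tested, and that calls at and above that level are reproducible across its operators and days.

A detection limit is conventionally the lowest concentration detected at least 95% of the time. Twenty correct calls out of twenty at 100 copies/mL, supported by complete detection at higher levels, meets the usual standard for verifying such a claim. Detection of about 80% at 25 copies/mL suggests that the laboratory's own limit lies between 25 and 100 copies/mL, although locating it precisely would take more replicates at intermediate levels.

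The misses at 25 copies/mL are expected and do not contradict the claim. A 2 mL aliquot then holds only about 50 mutant copies. After extraction losses and division of the eluate among reactions, roughly ten or fewer reach each PCR, so some replicates will fall short of the calling threshold. The absence of positive controls among the mutation-negative samples shows no sign of contamination or non-specific calls in these runs.

Spiked, sheared DNA is not identical to natural circulating DNA, but it would mislead here only if it were recovered or amplified very differently. The fragments match the natural size of about 170 bp, were quantified by digital PCR and went through the whole extraction in real plasma with its normal wild-type background. They are appropriate material for analytical verification.

The laboratory can therefore record reliable detection of the tested exon 19 deletion, L858R and T790M at 100 copies/mL and above from 2 mL of plasma, with frequent but incomplete detection at 25 copies/mL.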